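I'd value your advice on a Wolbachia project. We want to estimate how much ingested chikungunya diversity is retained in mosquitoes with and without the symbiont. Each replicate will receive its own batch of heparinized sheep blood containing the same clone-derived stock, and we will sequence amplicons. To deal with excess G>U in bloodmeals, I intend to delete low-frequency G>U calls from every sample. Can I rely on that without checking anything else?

Yes, the excess occurs in your system, and yes, it can make both groups appear to retain too little diversity. An affected meal has about three to four times the nucleotide diversity of an unaffected one, even without acoustic shearing. But deletion is not an established fix, and it throws away real G>U variants, including any that differ between your groups.

Begin with the calls intact. Bring all meals and co-sequenced mosquitoes to a common depth, and compare the frequencies of all twelve substitution types. Include every batch, because a shared stock and recipe do not guarantee similar results. If G>U is uniformly low, delete nothing.

Where a meal has conspicuous G>U, first try an unaffected meal from that stock as its baseline. The stock itself is another candidate if it passes the comparison.

Only if neither is available should you exclude G>U in the affected frequency range, from meals and mosquitoes alike. In that event, report retention with and without those calls, and claim only the Wolbachia effects that survive both calculations.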